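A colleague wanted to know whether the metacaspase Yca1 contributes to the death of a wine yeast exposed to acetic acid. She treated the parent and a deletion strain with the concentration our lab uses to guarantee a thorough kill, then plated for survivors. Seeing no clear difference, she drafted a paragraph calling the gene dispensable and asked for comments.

The concentration was picked to guarantee killing, so it may exceed what any single deletion can rescue. Acetic acid changes its mode of killing with dose. With glucose, excess can hide roughly thousandfold protection, although comparable masking here needs checking. She should titrate the parent at fixed pH, choose the lowest dose giving full killing with countable survivors, and test both strains there and at her original dose. She should then compare log10(mutant survival / parent survival) between doses, with confidence intervals. For now, her negative applies only to the concentration tested.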